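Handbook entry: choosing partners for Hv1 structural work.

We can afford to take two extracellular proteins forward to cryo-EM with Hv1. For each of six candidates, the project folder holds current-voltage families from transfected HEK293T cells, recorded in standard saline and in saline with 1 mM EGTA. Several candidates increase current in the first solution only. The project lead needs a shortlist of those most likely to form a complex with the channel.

Do not shortlist by whether activity survives EGTA. In these cells, the chelator alone shifts activation by approximately −40 mV and can conceal a true binding partner, so that rule could discard your best candidate.

1. Assemble four pH-matched conditions per candidate: plain bath, protein, 1 mM EGTA, and protein with EGTA. The EGTA-only condition matters most, because it reveals how far gating has moved without protein.
2. Fill gaps using a bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without added divalent ions. In the pipette, replace HEPES with 100 mM Bis-Tris at pH 6.5. Hold at −60 mV and deliver 1.5 s steps up to +60 mV every 10 s. Include 500 µM albumin to show that the cells can respond.
3. Compute G = I/(V − Vrev), with Vrev the reversal potential, and fit G = Gmax/[1 + exp(−zF(V − V½)/RT)]. Identify activators by the change in the midpoint, V½, without chelator, where gating still has room to shift.
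4. Retest activators on H140A, which binds zinc about 30 times more weakly. A response like that of wild type argues against simple zinc removal.
5. Mutate the S3–S4 loop or exchange it with that of an insensitive homolog. Sensitivity that follows the loop supports a specific contact. Changes at H193 are ambiguous because it also coordinates zinc.
6. Measure association by FRET or single-molecule colocalization, with an unrelated protein of similar mass to define background. Association can persist in EGTA even when the electrical effect is gone.
7. Advance the two candidates best supported by both mutants and association, since a gating shift alone does not establish a complex.

State in the recommendation that the mechanism of the chelator shift is unsettled and that metal removal may still contribute.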